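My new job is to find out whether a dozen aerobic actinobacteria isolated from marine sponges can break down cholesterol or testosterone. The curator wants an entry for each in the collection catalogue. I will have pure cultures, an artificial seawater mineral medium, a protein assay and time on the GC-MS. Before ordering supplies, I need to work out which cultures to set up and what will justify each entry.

The entries I could most easily get wrong are the negatives. Some aerobic actinobacteria metabolize these steroids only with the right carrier, so one recipe can make a capable strain look inactive. I can't assume that these sponge isolates in seawater behave identically, but I should check for it.

First, I'll give every strain and steroid three treatments: no carrier, methyl-β-cyclodextrin and tyloxapol. If shaker space is short, I can begin with one and send only the negatives into the other two. One repeatable, controlled positive finishes that pair.

I'll use 0.5–1 mM steroid, with 0.5–1.5% cyclodextrin or 0.05–0.5% tyloxapol. Those amounts are only places to begin. Each isolate will also get the carriers on a substrate it already uses, and I'll reduce the concentration if it struggles.

Everything goes in duplicate, beside uninoculated and steroid-free flasks of otherwise identical composition. I'll measure protein and extract whole cultures for steroid and metabolites. Sampling just the liquid would let crystals or steroid stuck to cells pass for degradation.

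Next, pairs that fail all three treatments get the same three again with an additional organic substrate. Some strains remove cholesterol only when both supplements are present. I'll call that metabolism. To write "grows on", I need steroid removal without the extra substrate and more protein than in the steroid-free flask, since the carrier might itself be food.

I expect carriers to matter more often for cholesterol. Still, a strain can manage cholesterol unaided and need cyclodextrin for testosterone, so I won't copy its result across steroids.

Better access to the steroid is the likely benefit, though toxicity could be involved, and the reason strains differ remains open. A rescued culture would tell me only that the carrier helps.

I'll order both carriers and reserve "not detected under the conditions tried" for pairs that fail both rounds.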